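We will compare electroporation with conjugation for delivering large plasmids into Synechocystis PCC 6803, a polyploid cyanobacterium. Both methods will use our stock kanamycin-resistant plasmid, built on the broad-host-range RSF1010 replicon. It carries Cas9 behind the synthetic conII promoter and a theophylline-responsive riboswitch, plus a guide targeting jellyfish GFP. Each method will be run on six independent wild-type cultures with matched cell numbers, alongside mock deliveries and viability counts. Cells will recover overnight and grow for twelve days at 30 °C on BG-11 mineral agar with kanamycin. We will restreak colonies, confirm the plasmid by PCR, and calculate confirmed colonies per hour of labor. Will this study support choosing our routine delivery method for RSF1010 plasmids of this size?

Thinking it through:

What you will count is kanamycin-resistant colonies that restreak and give a PCR product, divided by hands-on time. That reflects delivery only if the colonies really carry the plasmid and its cargo lets recipients grow, so Cas9 deserves the closest look.

Cas9 can be toxic in cyanobacteria, and if it killed most recipients, both methods could yield almost nothing. Here, though, translation is held down by a riboswitch, and your plates contain no theophylline. Some leak is likely, but the guide targets GFP, which wild-type cells lack, so there is no intended chromosomal site to cut. Toxicity would therefore need to come from a small amount of protein acting off target. Any mild burden would also apply to both methods, since they deliver the same construct. I would not expect it to erase the counts or reverse the ranking.

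Polyploidy would matter if you needed to replace every chromosome copy. RSF1010 replicates independently, so resistance requires no segregation. Overnight recovery allows the marker to be expressed, and twelve days at 30 °C is normally enough for colonies. Host restriction may treat electroporated double-stranded DNA differently from the single strand transferred by conjugation, but that is part of the practical difference you want to measure.

Surviving E. coli donors could give misleading PCR positives in the conjugation arm. However, they grow poorly on mineral agar, restreaking dilutes them, and you are picking green colonies that must keep growing on kanamycin. Your mock deliveries will show how often that happens without the plasmid.

As for precision, suppose yields scatter about twofold between cultures. Six cultures per method then give a standard error of about 0.4 on the natural log ratio, enough to detect a difference of roughly three- to fourfold. For smaller gaps, convenience could reasonably decide.

I am fairly confident that this study will support choosing a routine method for RSF1010 plasmids of this size in your strain. Run the comparison as you have designed it.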